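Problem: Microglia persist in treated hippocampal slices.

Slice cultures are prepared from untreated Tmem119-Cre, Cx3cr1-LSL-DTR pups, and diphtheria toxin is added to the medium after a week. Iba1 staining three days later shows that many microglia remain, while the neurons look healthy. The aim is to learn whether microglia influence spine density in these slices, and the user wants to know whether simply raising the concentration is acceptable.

Microglial counts reveal nothing about other cells that express the same driver genes. That matters when these mice receive systemic toxin, because lung interstitial macrophages express both Tmem119 and Cx3cr1 and die at doses that spare microglia. Here, however, the toxin goes into culture medium, so no lung is ever exposed.

Go ahead and raise the concentration stepwise. Include vehicle-treated slices and toxin-treated slices lacking the receptor. Choose the lowest concentration that removes enough microglia while leaving neurons healthy, and confirm depletion on the day you measure spines.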